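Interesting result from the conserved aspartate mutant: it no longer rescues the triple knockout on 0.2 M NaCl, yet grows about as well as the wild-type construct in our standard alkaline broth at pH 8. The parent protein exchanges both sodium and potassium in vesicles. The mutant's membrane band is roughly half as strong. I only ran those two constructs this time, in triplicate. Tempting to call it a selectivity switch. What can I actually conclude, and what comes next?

You can conclude that the mutant no longer confers tolerance to 0.2 M NaCl, but not that selectivity has changed. If your broth is LBK, its added KCl helps triple knockouts grow at pH 8, so without empty vector, an inactive protein could give the same result. Halved expression could also contribute to the sodium failure.

Repeat with empty vector, wild type and mutant in broth buffered at pH 8.0, with and without added KCl, reading at 24 hours. Omitting KCl should suppress the vector, whereas raising the pH can stop real positives too. Check that all three grow at pH 7, and judge the mutant only where vector fails and wild type grows. Separately, test 0.05 to 0.2 M NaCl. Include wild type with expression lowered to match the mutant's band.

Then compare Na+ and K+ titrations in everted vesicles from all three, allowing for protein abundance. Retained potassium exchange with disproportionate sodium loss supports altered selectivity, whereas losing both suggests a generally impaired transporter.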